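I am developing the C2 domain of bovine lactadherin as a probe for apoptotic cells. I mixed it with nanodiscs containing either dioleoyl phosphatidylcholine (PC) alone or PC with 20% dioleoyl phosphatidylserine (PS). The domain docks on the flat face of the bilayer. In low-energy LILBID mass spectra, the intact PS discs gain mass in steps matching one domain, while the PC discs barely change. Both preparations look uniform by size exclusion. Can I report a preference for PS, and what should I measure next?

Yes, a preference for PS is the natural reading. Headgroup reasoning misleads when you disrupt discs and count the lipids left on the scaffold, which mainly contacts tails. In that measurement, dioleoyl PC and PS are retained about equally. Your domain sits on the bilayer face, where the headgroups are exposed, and you are counting proteins bound to whole discs. Lactadherin is also known to recognise the PS headgroup, so proceed with an ordinary binding series.

Keep the disc concentration, scaffold, buffer and laser energy constant. Record each disc type alone, then add increasing amounts of domain. At each concentration, subtract the centroid mass of the discs alone from that of the whole disc population in the mixture. Divide by the domain mass to obtain the mean number bound per disc.

Plot this occupancy against domain concentration for both compositions, and repeat with independent preparations. Because some complexes can separate during desorption, use a solution binding assay if you need a dissociation constant. Your lipids already have matching chains, so there is no reason to reformulate.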